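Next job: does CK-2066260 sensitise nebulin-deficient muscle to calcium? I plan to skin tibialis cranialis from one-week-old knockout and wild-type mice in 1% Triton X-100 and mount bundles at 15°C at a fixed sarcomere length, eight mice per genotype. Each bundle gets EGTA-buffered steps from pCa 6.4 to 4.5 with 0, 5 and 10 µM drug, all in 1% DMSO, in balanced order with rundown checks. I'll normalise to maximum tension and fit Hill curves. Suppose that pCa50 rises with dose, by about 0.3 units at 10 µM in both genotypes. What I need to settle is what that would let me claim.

Think of what a bundle goes through. Triton removes its membranes and its control over calcium, leaving troponin on the thin filaments, directly accessible to your buffers and drug. It then sits at 15°C and a fixed sarcomere length, bathed in 1% DMSO. That solvent could slightly alter force or calcium sensitivity, but the bundle experiences the same amount at zero drug. To explain your result, its effect would have to grow with drug dose, which matched solvent gives it no reason to do.

The bundle next endures three rounds of activation. Young, nebulin-deficient fibres are fragile and may lose force, and some drug may linger between rounds. However, rundown usually lowers calcium sensitivity, and carryover would tend to shrink the apparent drug effect. With balanced order and rundown checks, neither is likely to produce an orderly shift of 0.3 units.

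Once sensitised, the bundle may already be pulling at pCa 6.4. If the control pCa50 is roughly 5.8, the treated midpoint would be about 6.1, still within your range. Take zero active tension from relaxing solution, and add a lower calcium step if the foot of the curve is missing. This matters more for the Hill slope than for the existence of the shift.

You could claim that CK-2066260 dose-dependently increases myofilament calcium sensitivity in nebulin-deficient muscle under these conditions, roughly halving the calcium needed for half-maximal tension at 10 µM. The response is similar in size to that of wild type, so the drug does not need nebulin to act. That does not show restored strength, because normalisation hides any deficit in maximum tension, nor does it establish benefit in intact muscle. Report absolute tension per cross-sectional area alongside the curves to show how much submaximal force the knockouts actually gain.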